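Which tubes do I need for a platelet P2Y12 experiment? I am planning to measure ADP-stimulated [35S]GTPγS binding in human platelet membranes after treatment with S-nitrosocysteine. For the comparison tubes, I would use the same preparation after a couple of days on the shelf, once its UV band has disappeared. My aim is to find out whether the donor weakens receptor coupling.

Compare fresh donor with buffer. A vanished UV band shows only that the donor is gone. S-nitrosocysteine left two days in light and air nearly wipes out receptor-stimulated binding in rat brain sections. If it does likewise in platelet membranes, your comparison could conceal real inhibition.

Measure basal and ADP-stimulated binding with buffer, fresh donor, aged donor and equally aged thiol-free vehicle. For specificity, try dithiothreitol reversal and several fresh S-nitrosothiols. Unless the shelf stock matches buffer in your membranes, drop it as a control.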